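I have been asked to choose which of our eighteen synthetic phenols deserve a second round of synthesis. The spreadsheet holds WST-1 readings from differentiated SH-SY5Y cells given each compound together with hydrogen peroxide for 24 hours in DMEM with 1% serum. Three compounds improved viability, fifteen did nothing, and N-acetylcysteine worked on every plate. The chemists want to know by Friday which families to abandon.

Abandoning a family means trusting its negatives, and I can't yet. Low-serum DMEM can conceal protection that shows up in Neurobasal, even with simultaneous dosing. N-acetylcysteine rescues in either medium, so it cannot vouch for those fifteen.

I need a rerun. A day before dosing, I'll move half the wells into serum-free, phenol red-free Neurobasal-A with 0.4% antioxidant-free B27 and antibiotics, leaving the rest in DMEM with 1% serum. Peroxide may kill about twice as much in Neurobasal, so I'll titrate to matched injury and check compound toxicity in each. Then I'll add closely spaced doses with peroxide for 24 hours, including 1 mM N-acetylcysteine and, as a medium-sensitive reference, 5 µM carnosic acid. I'll read WST-1 and LDH with cell-free controls and test the compound-by-medium interaction.

Evidence for this effect is thin, and our compounds may stay inactive. If carnosic acid also fails in Neurobasal, I'll check its stock and the injury level first. Friday's list will mark the fifteen "no protection detected in this medium at this injury level," with no family dropped.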